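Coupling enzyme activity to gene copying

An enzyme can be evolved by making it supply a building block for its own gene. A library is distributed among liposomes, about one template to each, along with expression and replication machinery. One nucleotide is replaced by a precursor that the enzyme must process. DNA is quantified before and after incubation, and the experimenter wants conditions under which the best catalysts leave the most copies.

Begin with a membrane containing about 30 mol% cholesterol. Ordinary expression membranes can let even charged nucleotides reach neighboring liposomes, where inactive genes then multiply despite being housed separately. Cholesterol reduces this exchange without abolishing it, and the best proportion is unknown.

Measure the exchange by preparing active and inactive liposomes separately and combining them equally after any freeze-thawing, with DNase outside. Inactive DNA that amplifies more in company than alone reveals cross-feeding. Compare membranes with and without cholesterol, and favor the highest active-to-inactive amplification ratio that leaves sufficient DNA to recover.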